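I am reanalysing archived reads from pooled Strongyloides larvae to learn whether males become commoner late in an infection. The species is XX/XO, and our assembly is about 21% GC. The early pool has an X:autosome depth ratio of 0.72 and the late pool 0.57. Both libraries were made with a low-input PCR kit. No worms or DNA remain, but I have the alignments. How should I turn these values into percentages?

First work out what each library would show with no males. In a genome this AT-rich, amplification may cost a slightly AT-richer X around a third of its coverage. The standard formula calls your early pool 56% male, yet that whole signal could be bias.

Compare X and autosomal GC, taking even a two-point gap seriously. Then model each library separately:

1. Cut uniquely mappable sequence into windows about one fragment long.
2. Find mean autosomal depth in narrow GC bins.
3. Assign each X window its bin's mean as a predicted depth, discarding windows whose bins have little autosomal data.
4. Divide mean predicted X depth by mean autosomal depth to get the female expectation, b.
5. Recompute the observed ratio, R, on the same windows. With equal DNA per larva, the male fraction is 2(1 − R/b).

This bias is not seen consistently across laboratories, and GC modelling is not proven to remove it. Check that the corrected ratio holds steady across GC bins and X scaffolds. Disagreement could reflect mapping or assembly faults, and percentages well outside 0–100 mean that calibration failed.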